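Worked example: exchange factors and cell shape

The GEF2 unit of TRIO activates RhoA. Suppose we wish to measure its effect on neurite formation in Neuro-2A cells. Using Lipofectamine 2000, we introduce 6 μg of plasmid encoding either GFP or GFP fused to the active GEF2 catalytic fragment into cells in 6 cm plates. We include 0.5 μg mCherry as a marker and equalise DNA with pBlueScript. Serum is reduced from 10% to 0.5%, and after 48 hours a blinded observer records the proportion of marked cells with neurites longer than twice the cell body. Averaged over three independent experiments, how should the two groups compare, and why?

Consider what a transfected cell goes through. As serum falls, it loses much of the lysophosphatidic acid signal that keeps RhoA active, so its cortex relaxes and processes can emerge. Over roughly the first day, the plasmid product accumulates. GFP changes little, but GEF2 keeps loading RhoA with GTP without needing serum. RhoA activates ROCK, myosin II contracts, and new processes stall or retract. A head start before expression offers little protection, because retraction takes only minutes, and the fragment should still be abundant at 48 hours.

Could transfection change the amount of RhoA instead? Both groups receive the same lipid and total DNA, so general transfection effects are shared. GEF2 might alter RhoA turnover, but that would itself be a consequence of the construct. To reverse the outcome, the cell would have to lose enough RhoA to cancel a strong, continuous activating signal. That is unlikely, since only a small fraction needs to be active to drive contraction.

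The most contracted cells might also detach during the wait or a medium change. Losing them would shrink the measured difference, but the remaining marked cells should mostly still express GEF2, given its twelvefold excess over the marker plasmid by mass.

You should therefore see a clearly lower proportion of neurite-bearing cells with GFP-GEF2 than with GFP, with many remaining round or bearing only stubs. GEF2 sustains the RhoA-driven contractility that serum reduction would otherwise relieve.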